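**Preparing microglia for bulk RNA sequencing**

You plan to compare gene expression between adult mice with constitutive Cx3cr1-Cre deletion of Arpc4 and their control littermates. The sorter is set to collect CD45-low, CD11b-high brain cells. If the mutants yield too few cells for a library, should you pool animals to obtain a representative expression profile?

Fix the gate before pooling. In these adult mutants, reactive microglia keep low CD45 but form two populations, and one has too little CD11b to enter your collection tube. Pooling would still give you a profile of the bright population alone.

Stain littermates and Cre-only controls alongside the mutants. Keep live, single CD45-positive events lacking CD3, CD19, Ly6C and Ly6G, without requiring P2RY12 or TMEM119, which also decrease. View CD11b from background upward. Where the mutants show two populations, record their proportions per mouse and sort both for sequencing.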